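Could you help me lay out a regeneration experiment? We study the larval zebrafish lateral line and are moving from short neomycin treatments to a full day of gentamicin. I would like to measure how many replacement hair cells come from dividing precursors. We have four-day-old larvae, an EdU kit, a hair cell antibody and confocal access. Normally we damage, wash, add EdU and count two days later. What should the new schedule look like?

The essential change is to add EdU when you add gentamicin, and then let the fish recover without either.

Your usual order works because a short treatment is finished long before precursors respond. Their proliferation is greatest some 12 to 21 hours after acute injury. With a full day of drug, that wave probably passes while the larvae are still in the treatment dish. EdU supplied afterward cannot enter DNA that has already been copied, so you could see good regeneration with no more labeling than normal growth provides.

On day 4, divide siblings between two dishes. One receives 200 µM gentamicin with 500 µM EdU, and the other receives only the EdU. Leave both for 24 hours.

On day 5, wash both groups thoroughly. Fix several larvae from each to find how many hair cells are present at that point, and transfer the remainder to plain medium.

On day 7, after 48 hours of recovery, fix those larvae. Develop the EdU, apply your hair cell antibody and counterstain the nuclei.

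At the microscope, collect complete stacks from an identical set of neuromasts in every animal. Count total and EdU-positive hair cells, and average within each larva. Subtracting the group's day 5 mean from the day 7 total gives you an estimate of regeneration that does not depend on EdU.

Read those two measures together. Expect a few labeled hair cells per control neuromast and clearly more after damage. If totals rebound without that excess, question the labeling period first.

I should add that the evidence against labeling after washout is limited, and the explanation is an inference. Some division may continue into recovery. You can find out in your own fish by piloting three pulses, one during treatment, one afterward and one spanning both. Do that as well if you alter the dose or duration.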